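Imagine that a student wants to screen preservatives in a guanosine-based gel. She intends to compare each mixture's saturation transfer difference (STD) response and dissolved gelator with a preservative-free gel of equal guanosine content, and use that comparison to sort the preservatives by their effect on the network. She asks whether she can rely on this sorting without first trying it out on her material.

My answer is no. Her control is right, as it removes gelator concentration from the comparison. But the interpretation comes from phenylalanine gels with amino acid additives, and is not established for guanosine. In those gels, gelator STD declines whichever way stiffness goes, even when the additive joins the network.

So she should try a few mixtures first. Where STD drops, does dissolved guanosine rise? If not, net displacement is unlikely. Then she should look for rigid preservative by wet-gel carbon-13 cross-polarisation magic angle spinning, and check her sorting against rheology before screening the rest.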